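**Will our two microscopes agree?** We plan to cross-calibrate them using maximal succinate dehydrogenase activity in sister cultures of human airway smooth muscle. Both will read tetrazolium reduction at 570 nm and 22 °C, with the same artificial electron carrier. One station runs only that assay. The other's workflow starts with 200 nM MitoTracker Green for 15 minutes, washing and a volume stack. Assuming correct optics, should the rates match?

**Best answer.** Your calibration standard is alive, and one workflow adds something to it. Substances introduced just to make cells visible can also change their behaviour. Slow calcium indicators, for example, can make certain mouse neurons so excitable at high expression that seizures follow.

Your counterpart is the mitochondrial stain. Expect the second station to read lower, which could tempt you to adjust a perfectly good microscope.

In these cells, that much MitoTracker Green can reduce maximal enzyme activity even after repeated washes, and bypassing the respiratory chain with a carrier offers no protection. The size is too poorly established to correct for. Calibrate with unlabelled cells at both stations, 20–30 each. If the second must also measure volume in the assayed cells, use matrix-targeted GFP, applied for 24 hours, and verify that its rates match unlabelled controls, as they should. Start a fresh volume baseline, because GFP densities come out above those from MitoTracker Red.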